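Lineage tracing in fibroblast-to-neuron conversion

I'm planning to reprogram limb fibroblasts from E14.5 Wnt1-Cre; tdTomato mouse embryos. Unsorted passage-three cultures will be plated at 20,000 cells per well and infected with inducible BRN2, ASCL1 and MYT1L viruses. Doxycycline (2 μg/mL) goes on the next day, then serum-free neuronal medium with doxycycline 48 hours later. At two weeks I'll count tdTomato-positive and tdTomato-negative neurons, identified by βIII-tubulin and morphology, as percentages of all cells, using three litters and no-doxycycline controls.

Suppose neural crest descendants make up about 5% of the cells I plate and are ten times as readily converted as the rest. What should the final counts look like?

About one third of the neurons should be tdTomato-positive and two thirds tdTomato-negative, with essentially none in the no-doxycycline wells.

The neural crest cells contribute 5 × 10 = 50 parts and the rest contribute 95 × 1 = 95 parts, so the labelled share is 50/145, or about 34%. For illustration, if 20% of labelled cells and 2% of the others convert, red neurons will make up roughly 1% of all cells and unlabelled neurons 1.9%. The absolute percentages depend on your overall efficiency.

Could the factors preferentially kill unlabelled cells and distort this? Survival alone would mimic a tenfold advantage only if unlabelled cells survived about a tenth as well, which would strip most of the culture. Both populations share the same wells, viruses and medium, and nothing here suggests such lopsided death. Modest differences would shift the split only modestly.

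Neural crest descendants will therefore be enriched about sevenfold among the neurons, while the far more numerous unlabelled cells still supply the majority.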